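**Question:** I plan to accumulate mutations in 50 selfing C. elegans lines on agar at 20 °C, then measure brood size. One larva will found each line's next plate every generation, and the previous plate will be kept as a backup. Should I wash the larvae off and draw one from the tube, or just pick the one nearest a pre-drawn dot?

**Best answer:** Taking a founder from one spot does resemble a known trap, in which the collection step favours one kind of individual and the rest go unrepresented. In fungal sequencing surveys, for instance, quality filtering can erase a genus whose reads deteriorate for unknown reasons.

On agar, the trap needs many generations of growth between transfers, with descendants confined to different surroundings. Bacterial colonies provide that. Always picking E. coli from the centre gives slower, hardier lines than picking the edge, probably because the centre starves, so whole colonies should be resuspended.

Your lines, though, pass through one animal every generation. The candidates are siblings roaming one plate, with no colony core or rim to blend. Washing would only add handling. Draw the dot beforehand, pick the nearest larva whatever its appearance, and move it to the fresh plate.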